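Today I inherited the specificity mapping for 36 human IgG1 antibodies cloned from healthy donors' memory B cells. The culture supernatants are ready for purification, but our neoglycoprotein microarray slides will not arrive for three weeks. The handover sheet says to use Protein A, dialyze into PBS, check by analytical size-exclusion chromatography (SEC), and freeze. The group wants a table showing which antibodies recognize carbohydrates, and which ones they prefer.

The table depends most on what goes into the tubes before freezing. Plain PBS sounds safest, but IgG frozen in it can gain binding, probably by aggregating or partly unfolding. A few bright spots would look like specificity, and SEC could still look normal. Here is what I will do.

1. I will keep the acid elution brief and neutralize immediately, since minutes at pH 2.5 can also create signals. Preparative SEC will follow where yields allow.
2. I will measure concentrations and refrigerate a reference portion of each, to profile as soon as the slides arrive.
3. Before any freezing, I will add 50 µL of 1 M trehalose per 200 µL of antibody, giving 0.2 M, and multiply the recorded concentration by 0.8. Bovine serum albumin (BSA) at 1% also protects, but would interfere with later absorbance readings, SEC and labeling. For a suspected glucose binder, I will compare both additives.
4. I will quickly freeze 20 µL aliquots, keep them at −80 °C, and thaw each once in water.
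5. An antibody against a known protein will go through identical purification and storage, then onto the array.
6. I will judge quality from the spots that attract damaged IgG. These include dinitrophenylated BSA and a Kdo trisaccharide after freezing, plus highly charged glycosaminoglycans after acid. Comparing fresh and deliberately stressed control will locate the equivalents on our slides.
7. I will distrust binding that tracks charge, needs one linker, or shows up in the control. Binding across related glycans counts in favor. Antibodies that hit only suspect spots get set aside, although that may cost a true binder.
8. Important doubtful clones get preparative SEC or fresh expression, since stabilizer is not known to repair damage. Hits need an independent assay.

The supporting evidence is narrow and does not cover months of storage, so I will compare later runs with my early reference profiles.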